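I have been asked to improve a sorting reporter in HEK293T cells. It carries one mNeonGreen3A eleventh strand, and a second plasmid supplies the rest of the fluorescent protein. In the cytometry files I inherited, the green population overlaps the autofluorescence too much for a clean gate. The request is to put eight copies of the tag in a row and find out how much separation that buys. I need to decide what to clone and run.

My first impulse is to copy the working tag eight times, but this strand repeats badly. Native copies add little light despite spacers and surplus partner, probably because they cling to one another. Most of my effort belongs in redesigning the repeat.

First, I will model the array alone for hydrophobic contacts and inspect the assembled barrel for residues it can spare. The closing aspartate and two methionines are dispensable, and those methionines fall in the predicted cluster. The prediction is only moderately confident, so fluorescence must decide.

Second, I will shorten every repeat from 16 residues to the first 13, then append either one or two aspartates to encourage repulsion. Trying each with phenylalanine or the more polar tyrosine at position 12 gives four candidates. All get five-residue glycine-serine spacers.

Third, I will attach the arrays to a trimmed SUMO domain, since unfused arrays are dim. If synthesis fails, successive BglII/BamHI ligations will double shorter blocks, leaving junctions that encode glycine and serine within the spacers.

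Fourth, I will run the candidates as arrays alongside a native array of equal length. Picking a winner from single tags could miss the whole problem. Each tag transcript will also express a reference fluorophore, and the large fragment will have its own marker. I will transfect four parts large-fragment plasmid to one part tag plasmid, with equal total DNA throughout.

Fifth, I will gate on that marker, divide green by reference for each event, and call the median B. Gain is B(8)/B(1), using the matching single tag. I also need B for intact mNeonGreen3A, because a weakened single tag flatters the gain. I should not count on eightfold.

Finally, I will verify that the emission spectrum is unchanged and examine the highest expressers under a microscope. If eight copies aggregate, I will try four.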